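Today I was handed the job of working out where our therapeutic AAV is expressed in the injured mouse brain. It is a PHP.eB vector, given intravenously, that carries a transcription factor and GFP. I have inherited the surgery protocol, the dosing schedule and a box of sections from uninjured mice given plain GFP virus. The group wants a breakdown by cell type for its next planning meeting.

The routine shortcut would be to count those sections, but they lack two things that can change the answer, the injury and the cargo. Both can act on the endothelium this capsid crosses. Stroke can lift the endothelial share of reporter-labeled cells from a few percent to about half, while a cargo like NeuroD1 can leave almost none by a week. That rests on narrow evidence, so I cannot guess what our factor does.

Above all, then, I need injured mice given our exact construct at the treatment dose, route and time. Injured and healthy reporter groups will show me what cargo and injury each contribute.

I will collect around days 3 and 7 and at the endpoint, since early expression can vanish. I will stain GFP and cargo with CD31, NeuN, GFAP, Iba1 and Olig2, and count the core, border and opposite hemisphere separately. I need densities too, because a smaller lesion changes what I sample. Before calling any population negative, I will test it for cargo RNA and vector genomes.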